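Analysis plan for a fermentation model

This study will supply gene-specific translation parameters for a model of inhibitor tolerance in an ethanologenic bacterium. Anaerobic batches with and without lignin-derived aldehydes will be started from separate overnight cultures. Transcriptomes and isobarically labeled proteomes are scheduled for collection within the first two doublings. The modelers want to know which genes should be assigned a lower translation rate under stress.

At the scheduled harvest, at least a quarter of the biomass will have come from the overnights. Transcripts turn over in minutes and most proteins leave by dilution, so dividing protein change by RNA change would mix culture history into the translation parameters.

In anaerobic E. coli, aromatic inhibitors induce frmA and sulfur assimilation transcripts early while both conditions hold plenty of the proteins. Our bet is that the control gets its supply from the overnight, since untreated cells express those genes more strongly in stationary phase. We will watch for the same pattern here.

We will retain both inocula, assay one or two discordant proteins in them, and add a harvest after more than fivefold growth, recording its growth phase. We will inspect abundances and convert RNA and protein log ratios to separate z-scores to allow for label compression. Should the control inoculum prove rich, our first try will be a side-by-side run with prolonged exponential precultures.

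A gene will be considered for a lower translation rate only if its gap persists beyond what inoculum levels, compression and lag explain. All others will keep the default.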